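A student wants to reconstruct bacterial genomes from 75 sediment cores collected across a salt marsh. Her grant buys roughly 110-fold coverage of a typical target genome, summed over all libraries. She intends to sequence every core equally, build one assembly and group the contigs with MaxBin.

**Why might her bins disappoint?**

Each core gets about 1.5×. Near zero, coverage estimates are noisy, and coverage-based binners can lose accuracy.

**How should she redesign for MaxBin?**

She should try about 12 contrasting cores at 9×, retaining one coverage column per core.

**What if she needs all 75?**

She should cluster raw read counts with a multinomial mixture, such as MetaGen, which models sampling noise and gains from extra samples. Findings vary between laboratories, so she should first simulate both designs on her budget and score the bins against the known genomes.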